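Sniffles is meant to find large rearrangements in sequenced genomes. I read that its default depth filter can throw out a real deletion, making an affected person look like a carrier, although the evidence remains visible in the reads.

Receptor modellers have a comparable problem. Keeping only models that hold a drug in its crystal orientation can sacrifice the best one for screening, whose odd pocket possibly fits other compounds better. Both procedures let a fixed expectation overrule a candidate before it gets a separate hearing.

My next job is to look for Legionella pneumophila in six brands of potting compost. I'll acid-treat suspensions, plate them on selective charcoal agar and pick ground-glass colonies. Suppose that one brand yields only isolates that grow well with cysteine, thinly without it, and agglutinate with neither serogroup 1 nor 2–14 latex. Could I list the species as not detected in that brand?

I'd be excluding on expectation alone, with cysteine dependence as my depth filter and latex as my crystal orientation. Any error would make the compost look cleaner than it is.

Some groundwater L. pneumophila show just this unexplained combination: slow, sparse growth without cysteine that survives subculture, plus negative latex. I can only suspect the same in compost, and the pattern itself proves no identity.

So I'd write "presumptive L. pneumophila" and test the colonies by mip qPCR or duplicate MALDI-MS, requiring at least one score above 2.00. If either identifies the species, I'll list it as detected and note the atypical results.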